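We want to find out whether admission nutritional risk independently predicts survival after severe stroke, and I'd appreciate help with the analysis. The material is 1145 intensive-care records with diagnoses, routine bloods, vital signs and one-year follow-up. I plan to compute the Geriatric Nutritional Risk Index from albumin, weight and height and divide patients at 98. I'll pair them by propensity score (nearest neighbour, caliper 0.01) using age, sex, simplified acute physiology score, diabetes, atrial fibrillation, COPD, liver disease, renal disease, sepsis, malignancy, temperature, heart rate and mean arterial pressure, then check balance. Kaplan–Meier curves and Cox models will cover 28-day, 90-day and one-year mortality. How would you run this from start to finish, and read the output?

I'll start with what the index measures. GNRI is 1.489 × albumin in g/L plus 41.7 × weight/ideal weight, with that ratio capped at one. For anyone at or above ideal weight, 98 therefore corresponds to albumin of about 38 g/L. Inflammation and fluids also lower albumin, which limits a purely nutritional interpretation but doesn't undermine the index as a predictor.

Could differences left after matching, such as haemoglobin or coronary disease, create the association? As a rough example, a condition that doubles mortality and affects 30% of one group against 20% of the other produces a risk ratio of only 1.08. That could explain a marginal result but hardly one of 1.5, and recorded variables can be adjusted for. Stroke severity matters more, although the physiology score partly captures it through consciousness level.

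I'd therefore proceed, keeping one admission per patient, starting follow-up at ICU entry and using the earliest first-day measurements. I'd check units, impute missing covariates and define risk as GNRI below 98. Next I'd fit the logistic propensity model and match 1:1 without replacement, stating the scale of the 0.01 caliper and describing unmatched patients. I'd look for standardised differences below 0.1, including on variables outside the model. Then I'd draw Kaplan–Meier curves and fit Cox models censored at 28, 90 and 365 days, with errors clustered by pair, before and after adding stroke type, haemoglobin, coronary disease and other imbalanced covariates. Albumin, weight and height stay out because they define the index. Finally, I'd check Schoenfeld residuals and model continuous GNRI with a spline in the full cohort.

I'd read an at-risk hazard ratio above one, with an interval excluding one and little change on adjustment, as evidence that GNRI predicts mortality independently of the measured factors. Shrinkage to near one would suggest those factors explain it, while a wide interval would be inconclusive. The three horizons share deaths, so they aren't separate confirmations, and none shows that feeding would improve survival.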